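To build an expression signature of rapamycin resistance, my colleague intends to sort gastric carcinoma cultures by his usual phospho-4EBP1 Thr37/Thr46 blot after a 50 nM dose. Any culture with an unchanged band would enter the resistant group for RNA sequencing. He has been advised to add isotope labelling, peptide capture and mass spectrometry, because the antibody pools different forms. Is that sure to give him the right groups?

No. It will resolve the forms, but resistance has to be judged from several sites. In MKN45 gastric carcinoma cells, high-dose rapamycin increases singly phosphorylated Thr37/Thr46 and decreases the doubly phosphorylated form. Whether they diverge at 50 nM is unsettled, so he should allow for it. His antibody adds them together, and cancellation might put a responder in the resistant group and distort the signature.

He should blot the same lysates for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and total proteins. Falling phosphorylation means that the drug acted, whatever the original band shows.

For cultures where those sites fall but Thr37/Thr46 stays flat, he should mix heavy-labelled treated and light control lysates 1:1, digest them, and capture peptides with his antibody. MALDI separates the forms by about 80 Da, and each heavy/light ratio gives that form's change.

For sequencing, he should count cultures with falling phosphorylation as responding, and reserve the resistant group for those in which nothing falls despite active drug and correct dosing.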